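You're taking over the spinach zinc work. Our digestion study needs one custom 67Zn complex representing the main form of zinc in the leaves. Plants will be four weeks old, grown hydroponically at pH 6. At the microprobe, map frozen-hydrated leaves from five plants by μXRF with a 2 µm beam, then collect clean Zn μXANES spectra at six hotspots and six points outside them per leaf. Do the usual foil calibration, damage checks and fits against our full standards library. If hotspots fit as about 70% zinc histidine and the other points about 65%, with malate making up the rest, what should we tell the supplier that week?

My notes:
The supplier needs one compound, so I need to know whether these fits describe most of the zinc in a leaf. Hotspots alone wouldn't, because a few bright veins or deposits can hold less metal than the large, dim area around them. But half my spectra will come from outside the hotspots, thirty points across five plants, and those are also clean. That requirement is itself a selection, though. With so small a beam, I will get clean spectra where zinc is plentiful enough to count, and tend to pass over places where it isn't. Lying outside a hotspot doesn't make a point typical. The 70% and 65% could describe high and moderate loading, while a large dilute pool goes unmeasured in all five plants.

Could that pool change the order? It could, since ligands need not be the same at every zinc concentration, and malate already accounts for about a third where I can see. I can't tell from these points which form dominates the remainder, and more points chosen the same way wouldn't help. A bulk spectrum would, because it averages over the zinc in bright and dim tissue together.

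That week I'll tell the supplier that the ligand is not yet decided. I'll add bulk XANES on matched leaves, kept frozen to limit ligand exchange, and compare it with the hotspots using the same library. The order will follow the bulk result.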